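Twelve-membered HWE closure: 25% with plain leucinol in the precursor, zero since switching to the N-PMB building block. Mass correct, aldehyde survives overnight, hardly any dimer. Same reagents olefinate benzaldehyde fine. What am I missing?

The PMB is probably on the wrong nitrogen, where it crowds the aldehyde. The lack of dimer suggests poor reactivity too, and benzaldehyde only validates the reagents.

1. Check identity first. Your aldehyde should be near 9.3 to 9.6 ppm, whereas 9.9 suggests anisaldehyde. N-PMB leucinol can acylate on oxygen, then oxidize to an imine with the expected mass that releases anisaldehyde. If so, recouple with the alcohol silylated.
2. If the structure holds, try lithium chloride and DIPEA in acetonitrile at 40 °C once, watching for epimerization. Further dilution won't help.
3. Otherwise, return to plain leucinol. If yours is a lysine phosphonoacetamide, put TFA-removable 2,4-dimethoxybenzyl on the ε-nitrogen by reductive amination before phosphonoacetylation. There it can greatly improve closure, probably by helping the chain fold. For other skeletons, test that remote placement on a small scale.
4. To salvage this batch, remove PMB with ceric ammonium nitrate before oxidation. If you need the substituent, form the alkene first and close by lactamization at the unhindered amide.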